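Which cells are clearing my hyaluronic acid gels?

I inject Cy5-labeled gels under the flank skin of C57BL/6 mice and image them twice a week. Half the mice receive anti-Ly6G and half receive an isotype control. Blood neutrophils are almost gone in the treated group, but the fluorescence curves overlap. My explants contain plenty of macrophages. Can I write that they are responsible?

Not yet. Hyaluronic acid is sensitive to oxidation, and a trickle of functional neutrophils may supply enough oxidant. Antibodies can remove roughly nine tenths of implant neutrophils with little effect, even where disabling the oxidative burst nearly stops degradation. For now, write that depleting circulating neutrophils did not appreciably change degradation and that their role is unresolved.

The most useful next step is to implant gp91phox-deficient mice, which lack the burst, alongside controls of the same sex and background. Normalize fluorescence to an early baseline and compare half-lives.

Then irradiate normal mice, transplant stem cells, and sample gels during any plateau and as fading begins. Include oxidized alginate, which hydrolyzes and should be unaffected by irradiation. Also divide depleted by control explant neutrophil counts, early and near the control half-life, using intracellular Ly6G staining.

If oxidase loss preserves the gels and breakdown after transplantation accompanies neutrophil return, that supports a key role for functional neutrophils. The evidence for this approach is limited, and neither test excludes macrophages. Specificity would require neutrophil-restricted deletion or rescue with normal neutrophils.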